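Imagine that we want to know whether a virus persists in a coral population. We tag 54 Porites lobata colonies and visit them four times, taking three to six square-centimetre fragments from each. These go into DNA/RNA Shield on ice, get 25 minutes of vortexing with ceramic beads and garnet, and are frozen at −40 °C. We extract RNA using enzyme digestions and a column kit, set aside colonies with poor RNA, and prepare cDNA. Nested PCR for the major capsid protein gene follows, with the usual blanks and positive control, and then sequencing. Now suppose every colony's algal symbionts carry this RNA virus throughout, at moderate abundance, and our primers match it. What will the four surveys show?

We can work this out by following the viral RNA from the reef to the sequencer. Each fragment holds roughly a million algal symbionts per square centimetre, so at moderate viral abundance, several fragments give us far more target than we need. DNA/RNA Shield inactivates nucleases, and storage at −40 °C keeps the RNA intact.

We might pause over the symbionts' tough cell walls, since RNA trapped in unbroken cells would never reach the column. To turn a positive colony negative, however, lysis would have to fail almost completely. Twenty-five minutes of vortexing with ceramic beads and garnet should break a substantial share of the cells, and nested PCR needs only a few template copies. Incomplete breakage would lower our yield without changing a presence-or-absence result.

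Reverse transcription then gives us cDNA, the matching primers amplify the capsid gene, and sequencing confirms its identity. Clean blanks argue against carryover, while the positive control shows that the reactions worked. Colonies set aside for poor RNA count as missing observations for that visit, so our denominator may sometimes fall below 54.

We should therefore detect the major capsid protein gene in all, or very nearly all, colonies with usable RNA at each of the four surveys, and correctly conclude that the virus persists in this population over the period sampled.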